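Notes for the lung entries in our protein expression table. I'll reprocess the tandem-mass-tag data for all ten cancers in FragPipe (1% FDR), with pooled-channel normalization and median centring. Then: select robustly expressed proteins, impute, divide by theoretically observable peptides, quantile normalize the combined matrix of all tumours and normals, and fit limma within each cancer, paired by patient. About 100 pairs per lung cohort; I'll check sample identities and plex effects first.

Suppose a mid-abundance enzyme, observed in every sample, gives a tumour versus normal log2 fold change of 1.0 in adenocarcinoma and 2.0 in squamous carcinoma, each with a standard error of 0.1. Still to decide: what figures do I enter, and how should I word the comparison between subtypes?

I'm borrowing quantile normalization from microarrays, where it assumes that samples share roughly the same overall abundance distribution. Does lung qualify? Normal lung is richer in blood and matrix proteins than tumour, but thousands of shared proteins spanning orders of magnitude should keep the distributions broadly alike, provided I use FragPipe's abundance output. Distortion is likeliest in the sparse tails. My enzyme sits in the dense middle and needs no imputation. I'd roughly expect shifts of a tenth or two of a log2 unit, well short of the one-unit gap, and refitting without that step is an easy check.

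The cohorts also have their own plexes and reference pools. The reference cancels within each patient's tumour-normal contrast, but ratio compression from co-isolated peptides does not. To create the whole gap, though, it would have to shrink log ratios twice as much in one cohort across many plexes. That is unlikely with similar tissue and acquisition, although both figures may understate the true changes.

The difference is 1.0, with a standard error of about 0.14 for independent cohorts.

I'll enter log2 fold changes of 1.0 for adenocarcinoma (95% confidence interval 0.8 to 1.2) and 2.0 for squamous carcinoma (1.8 to 2.2). My wording will be: "Relative to matched normal lung, TMT-measured abundance was about twofold higher in adenocarcinoma and fourfold higher in squamous carcinoma. The tumour-to-normal ratio was about twice as large in squamous carcinoma (95% confidence interval roughly 1.6 to 2.4)."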